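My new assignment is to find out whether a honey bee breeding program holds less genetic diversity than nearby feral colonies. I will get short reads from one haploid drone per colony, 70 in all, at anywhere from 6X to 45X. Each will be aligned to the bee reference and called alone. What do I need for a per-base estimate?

I'm tempted to use only positions present in every drone. But in haploid flies called this way, gappy positions are disproportionately variable, so excluding them depresses diversity. Bees need their own check. After masking each drone, I'll compute mismatches over each pair's shared calls, counting invariant bases. I'll chart within-group and reference distances against coverage, with and without the all-drones requirement. A flatter line won't persuade me. If per-base diversity drops or drones approach the reference, the requirement goes. If unfiltered distances grow with coverage, I'll keep drones past the bend and chart again.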